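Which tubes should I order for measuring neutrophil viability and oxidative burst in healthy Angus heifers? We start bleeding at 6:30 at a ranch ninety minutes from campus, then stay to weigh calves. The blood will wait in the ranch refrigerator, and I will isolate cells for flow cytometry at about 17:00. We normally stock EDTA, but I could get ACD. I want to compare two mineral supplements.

Bovine neutrophils begin dying within hours even in refrigerated blood, and neither anticoagulant will hold them until evening. Expect viability near 90% through three hours and near 80% at six, with a third or more apoptotic by twelve. Oxidative burst weakens too.

Spend the money on a driver and start isolation by 9:30, three hours after the first bleed. Subtracting ninety minutes of travel and thirty for packing, handover and margin leaves one hour for bleeding. Alternate supplement groups. The limit rests on few animals, so check it with paired tubes processed immediately and at your longest delay.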